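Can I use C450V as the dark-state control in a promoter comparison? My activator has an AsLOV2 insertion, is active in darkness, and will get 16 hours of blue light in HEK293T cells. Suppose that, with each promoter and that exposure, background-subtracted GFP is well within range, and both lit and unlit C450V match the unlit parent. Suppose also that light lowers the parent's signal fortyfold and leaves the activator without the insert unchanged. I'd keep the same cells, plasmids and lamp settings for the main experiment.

Yes. The time to worry about C450V is when you simply assume that it will ignore hours of illumination. In a Gal4-VP64 insertion switch in HEK293T-derived cells, it can change expression about 20-fold overnight. The lit mimic I532E/A536E can too, while Q513L doesn't respond. Results differ among labs, which is why the check belongs in your own construct.

The readings you describe are that check. Your C450V sits at the parent's dark level with and without the very exposure you intend to use. Whatever makes it respond elsewhere, it needs no replacing here.

The rest of your description supports this. The signal is within range, so saturation isn't hiding a response. The mutant matches an active dark state, so it isn't flat through being dead or absent. And the activator without AsLOV2 shows no general effect of light on the assay.

Run the comparison in the ordinary way:

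1. For each promoter, transfect the parent, C450V and the insert-free activator side by side. Include cells without GFP to measure autofluorescence.
2. Divide the replicates between darkness and the same 16-hour exposure, leaving the intensity unchanged.
3. Harvest both sets together, keep the readings unsaturated and subtract autofluorescence.
4. Divide dark output by lit output for each construct, and report the absolute values as well.
5. Show C450V next to the unlit parent, so that readers can see both its ratio near one and its matching level. The insert-free ratio shows whether light had any effect apart from AsLOV2.
6. Compare the parent's switching across your promoters.

On those readings, you have no need to clone Q513L. Keep C450V and go ahead.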